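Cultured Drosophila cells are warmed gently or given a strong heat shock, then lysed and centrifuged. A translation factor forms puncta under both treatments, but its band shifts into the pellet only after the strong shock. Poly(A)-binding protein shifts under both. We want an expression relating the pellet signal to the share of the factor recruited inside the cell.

Equating pellet signal with recruitment could wrongly exclude gentle warming. Ignoring background, the pelleted share is P = R × S, where R is the share recruited and S is the fraction surviving extraction. Fragile assemblies lower S, mimicking low R, and the marker has its own S.

To raise S, fix half of each culture after stress and before lysis (1% formaldehyde, one hour on ice, then 0.1 M glycine). Enrichment over matched unstressed cells appearing only with fixation suggests fragile recruitment. This yeast recipe is thinly tested, so confirm that a cytosolic enzyme stays soluble.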